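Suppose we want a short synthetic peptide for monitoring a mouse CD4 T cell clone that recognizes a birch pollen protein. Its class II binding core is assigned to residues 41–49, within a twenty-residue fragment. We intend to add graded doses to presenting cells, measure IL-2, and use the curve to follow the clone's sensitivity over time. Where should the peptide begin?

IL-2 reflects peptide survival, loading and recognition together. Groove contacts, which suggest starting at 39, describe only part of that chain, so they cannot fix the boundary. Indeed, for ovalbumin on I-Ad with DO11.10, a two-residue flank loses about sevenfold in potency, glycine padding repairs this only partly, and four native residues preserve everything. The starting rule follows: first residue = P1 − 4, here 41 − 4 = 37. The benefit is unproven for pollen, so titrate shorter versions against it with matching ends. Keep native 37 onward unless one matches both potency and plateau.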